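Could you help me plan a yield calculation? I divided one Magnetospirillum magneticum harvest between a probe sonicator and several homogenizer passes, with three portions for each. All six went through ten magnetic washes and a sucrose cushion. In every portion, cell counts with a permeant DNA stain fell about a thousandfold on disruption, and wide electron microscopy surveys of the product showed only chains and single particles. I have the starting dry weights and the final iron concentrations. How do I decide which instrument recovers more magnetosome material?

You can compare the instruments directly by iron recovered per gram of starting biomass.

Iron becomes misleading when an appreciable share of the bacteria escapes disruption. Those cells follow the magnet, can cross the sucrose, and bring along both unreleased crystals and other cellular iron, which flatters the less effective treatment. Your thousandfold drop means that only about 0.1% stayed whole. Even if they were recovered as efficiently as free particles, and only a quarter of their iron were magnetite, they would add about 0.4% to the reading. Your microscopy agrees that there is nothing to correct.

I would proceed as follows.

1. Subtract the digestion blank from each reading and account for dilution.
2. Multiply each concentration by the final suspension volume.
3. Divide by the dry weight that went into that portion.
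4. Report the difference between the two means with its confidence interval.

If one instrument leads by more than the uncertainty, credit it with the better yield for this harvest. Otherwise, choose according to chain preservation and the volume you need to process.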